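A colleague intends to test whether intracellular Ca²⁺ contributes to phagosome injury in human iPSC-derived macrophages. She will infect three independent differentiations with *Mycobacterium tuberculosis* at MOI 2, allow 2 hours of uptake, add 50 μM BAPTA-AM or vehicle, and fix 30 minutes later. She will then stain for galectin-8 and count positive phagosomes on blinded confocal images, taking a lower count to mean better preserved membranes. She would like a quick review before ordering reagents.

The detail that matters is the pairing of BAPTA-AM with galectin-8 as the only stain. Galectin-8 recruitment requires a rapid, local Ca²⁺ signal at the injured phagosome, and this chelator suppresses it. In these infected macrophages, her dose wipes out recruitment while the injury remains, so she would score damaged phagosomes as preserved.

She should add an antibody against galectin-3, which still marks those phagosomes, and image both proteins in the same cells. In vehicle and treated samples alike, any compartment with galectin-3 counts as damaged. It is ordinarily the less sensitive marker and will miss some, but it stays usable across her comparison. Galectin-8 belongs in a separate graph, because a combined score would carry the same bias.

Two controls are worth including. The ΔRD1 strain provides a damage-deficient baseline, and 50 μM EGTA-AM provides slower chelation that spares galectin-8 recruitment.

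My recommendation is to keep the infection schedule, order the second antibody and make galectin-3 the damage readout throughout.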